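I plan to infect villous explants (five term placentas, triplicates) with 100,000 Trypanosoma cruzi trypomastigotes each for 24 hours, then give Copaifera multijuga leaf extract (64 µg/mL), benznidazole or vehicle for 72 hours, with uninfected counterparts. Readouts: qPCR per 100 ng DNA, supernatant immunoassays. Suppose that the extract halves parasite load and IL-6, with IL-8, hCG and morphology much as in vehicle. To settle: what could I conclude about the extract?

A fall in parasite load could reflect injury to the placenta, since T. cruzi needs living cells in which to multiply and damaged tissue may release less IL-6. To halve both readouts, however, that injury would have to be substantial. It should then disturb hCG secretion, villous structure or IL-8 release, yet all three resemble vehicle. Expressing load per 100 ng DNA also corrects for simple differences in the amount of tissue. Subtle toxicity remains possible, but it is an unlikely explanation for an effect this large.

The lower IL-6 is harder to assign. Fewer parasites could mean less stimulation, or the extract could suppress IL-6 directly. The uninfected counterparts help here: a similar fall in those explants would indicate an effect independent of infection, whereas a fall confined to infected tissue would fit either reduced burden or a dampened response to it.

Finally, qPCR can detect DNA from recently killed parasites. This would tend to understate killing and would not create the reduction, while benznidazole shows what an active drug achieves over the same interval.

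The supported conclusion is that the extract, at 64 µg/mL for 72 hours, reduces established T. cruzi burden in term villous explants by about half and lowers IL-6, without evident tissue toxicity. That justifies dose-response work and fractionation. It leaves open whether the extract kills parasites, slows their replication or acts through the host, and it does not establish safety in pregnancy or prevention of congenital transmission.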